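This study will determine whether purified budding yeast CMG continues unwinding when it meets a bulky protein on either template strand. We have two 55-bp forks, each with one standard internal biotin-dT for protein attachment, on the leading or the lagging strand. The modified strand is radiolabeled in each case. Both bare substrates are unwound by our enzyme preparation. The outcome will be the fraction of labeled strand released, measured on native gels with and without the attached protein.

The primary comparison will use reactions in which CMG is loaded before the obstacle is attached. Preparing protein-bound DNA in advance is simpler, but it can lower yield by about half through an apparent loading defect that would be mistaken for stalling.

1. We will qualify the attachment on duplex forks, since streptavidin can dissociate there while appearing stable on single strands. Traptavidin-bound forks will receive free biotin without CMG for 10 minutes at 30°C. Substantial loss will prompt a switch to a PEG4 spacer.
2. A pilot gel shift will establish the traptavidin concentration and time needed for saturation, starting with 5–10 minutes.
3. Bare fork at 5 nM will be incubated with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C. Traptavidin will then be added.
4. Unwinding will proceed for 10 minutes at 30°C with 2.5 mM ATP and excess free biotin.
5. Reactions will be stopped with buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, then resolved on native gels without heating.
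6. Every run will include CMG-first, traptavidin-first and traptavidin-free conditions. Shifted fractions must match with and without free biotin, confirming that binding preceded unwinding.

We will divide released-strand signal by total lane signal and normalize to the traptavidin-free condition. Inhibition seen only with traptavidin first will be assigned to loading, although this does not prove a steric mechanism. Bypass will require that the released strand retain its protein. The leading-strand obstacle is expected to inhibit strongly in either order.

Because endpoints can miss pauses, we will also collect single-turnover time courses, adding single-stranded competitor with ATP. Any delay will prompt a comparison of duplex melting with and without protein before we call it steric. Long time courses will use covalent attachment, with a long linker and a site distant from the junction, since pre-attachment prevents testing both orders.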